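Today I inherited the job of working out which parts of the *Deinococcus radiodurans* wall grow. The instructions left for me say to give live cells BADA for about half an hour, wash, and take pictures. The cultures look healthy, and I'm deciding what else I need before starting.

Above all, I must add Nile Red to see the septa. They grow, yet BADA should leave them practically invisible, so green alone would fool me. The evidence is slim, so I'll confirm red-only septa right after washing.

That difference becomes my marker. I'll measure a cell's green periphery and unlabeled septum, allow one doubling, and measure both around the outside of stage-matched daughter pairs, skipping the new partition. If the label stays fixed, added green length means the periphery expanded, and added red-only length means the former septum did.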